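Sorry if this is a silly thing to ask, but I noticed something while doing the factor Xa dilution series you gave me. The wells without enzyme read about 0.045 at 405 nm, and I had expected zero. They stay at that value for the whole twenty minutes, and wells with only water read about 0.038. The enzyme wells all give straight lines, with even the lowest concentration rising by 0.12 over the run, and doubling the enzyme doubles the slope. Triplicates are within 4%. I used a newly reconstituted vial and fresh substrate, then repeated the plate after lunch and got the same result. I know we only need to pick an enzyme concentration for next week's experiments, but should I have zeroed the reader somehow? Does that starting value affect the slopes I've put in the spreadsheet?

Nothing is wrong, and you didn't need to zero the reader. The plastic and water account for the 0.038, and the substrate adds a little absorbance of its own. A constant offset changes the intercept but leaves the slope alone, so your spreadsheet values stand. The flat blanks also show that the substrate isn't breaking down detectably by itself.

For next week:

1. Pick a concentration that rises by roughly 0.2 to 0.5 over twenty minutes, favouring the upper end if you'll be measuring inhibition.
2. Keep the buffer, substrate concentration, volume and temperature the same, and include the wells without enzyme again.
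3. Store the remaining Xa stock in single-use aliquots as the supplier recommends, and dilute it fresh on the day, since dilute enzyme loses activity.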